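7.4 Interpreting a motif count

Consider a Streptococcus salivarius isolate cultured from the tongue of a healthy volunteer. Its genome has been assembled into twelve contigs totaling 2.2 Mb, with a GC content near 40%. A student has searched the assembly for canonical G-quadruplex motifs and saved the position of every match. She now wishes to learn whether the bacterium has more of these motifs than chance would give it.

The customary test compares the count with counts from genomes shuffled from end to end, which wrongly assumes that guanine is evenly distributed. Low-GC genomes often contain G-rich stretches a kilobase or more long. Because motif frequency climbs steeply with guanine content, these stretches gain more motifs than G-poor stretches lose. Blending them together lowers the expectation and can create a manyfold apparent excess. Preserving longer words does not in itself cure this. The shortcut length × (GC/2)^12 is also unsuitable, running low at low GC and high at high GC.

The student should construct three dinucleotide-preserving nulls, each with about 1,000 replicates. The first shuffles entire contigs and serves as a reference. The second shuffles consecutive, non-overlapping 1-kb segments and reassembles them in their original order. This one decides the question, and only a minority of apparent enrichments should be expected to pass it. The third uses 200-bp segments to probe sensitivity, since the best scale is unsettled. Segments that short may conceal a true excess by incorporating the motif's guanines into its background.

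She then applies one scanner to both strands throughout. With O observed motifs, a null mean E, and k of N replicates reaching at least O, she reports O, E, p = (k + 1)/(N + 1), and log2((O + 0.5)/(E + 0.5)).

Two diagnostics follow. Leaving out the motifs, she measures how densely runs of at least three guanines occur around them, in 200-bp bins extending to 1 kb. Densities above the genome average discredit the whole-contig null. She also finds duplicated motif sequences and checks whether the excess persists when each counts once.

An excess lost locally belongs to the wider neighborhood, although the motifs could still function. One that persists does not demonstrate selection. That requires aligning orthologous regions of close relatives and comparing retention of motif guanine runs with that of other runs there. Folding in cells remains a separate experimental question.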